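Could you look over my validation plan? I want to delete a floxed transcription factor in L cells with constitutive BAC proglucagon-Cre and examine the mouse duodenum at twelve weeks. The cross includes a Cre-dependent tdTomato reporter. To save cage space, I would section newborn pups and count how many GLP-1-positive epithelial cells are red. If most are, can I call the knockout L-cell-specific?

No. In mouse small intestine, this driver also labels GLP-1-negative mesenchymal cells in the villus core. They are undetected at birth and lie outside the epithelium, so your plan would miss them.

Section twelve-week duodenum from Cre-positive and Cre-negative littermates, both carrying the reporter, and score the lamina propria separately. Co-staining tdTomato with GLP-1, vimentin and α-smooth muscle actin, one at a time, is a workable approach. Red, GLP-1-negative mesenchymal cells seen only with Cre show stromal targeting. Assume your knockout reaches some stroma, and require evidence beyond this driver before crediting L cells.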